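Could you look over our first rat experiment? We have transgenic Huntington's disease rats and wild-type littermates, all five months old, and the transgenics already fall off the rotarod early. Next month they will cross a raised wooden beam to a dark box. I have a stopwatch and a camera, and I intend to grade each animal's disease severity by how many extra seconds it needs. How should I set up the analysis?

Hold off on equating extra seconds with severity, because an impaired animal may arrive first. Among mice, the BACHD model can cross beams faster than controls while slipping more and doing badly on the rotarod. Hurrying to escape the height is one untested explanation. If your rats behave similarly, your scale could rank the clumsiest as the healthiest.

The mouse evidence varies between laboratories and may not carry over to rats, so begin with a pilot of both genotypes on your own beam, at your chosen age.

Position the camera so that the hind paws are visible. For every run, record the delay before starting, the travel time, the slips and any fall. Summarize each measure per rat and compare genotypes with two-sided tests, then check whether body weight accounts for the difference.

Read the measures together. Quick crossings with extra slips point to poor control, especially given your rotarod findings. Slow crossings with extra slips also support impairment. For grading severity, rely on slips and rotarod performance, and report seconds as supporting information.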